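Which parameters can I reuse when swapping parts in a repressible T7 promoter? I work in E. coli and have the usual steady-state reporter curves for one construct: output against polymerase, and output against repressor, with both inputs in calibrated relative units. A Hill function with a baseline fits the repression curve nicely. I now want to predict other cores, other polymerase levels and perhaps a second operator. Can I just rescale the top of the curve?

No, because the bottom and the midpoint move too. Stronger drive requires more repressor, and it also raises a leak that no extra repressor removes. Your baseline only describes the drive at which you measured it. Cores can differ a hundredfold in drive, so the error can be large.

Define drive as x = T/K_A, with polymerase level T and core activation constant K_A. For repressor level R, fit

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

1. Measure each construct without polymerase. If it contains a host promoter, redesign it or add that activity to background β.
2. Fit α, β, K_A and m to your unrepressed curve. Leave m free; about 1.3 is plausible for T7.
3. Fit K_R and n to the repression transition, and calculate δ = (floor − β)/x. Make sure the floor is not merely inducer saturation.
4. Find each new K_A from unrepressed output at subsaturating polymerase.

Everything else carries across cores and polymerase levels. Adding or moving an operator means refitting K_R, n and δ. Check a very different core and another polymerase level at saturating repressor, comparing on a log scale so that floor errors show.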